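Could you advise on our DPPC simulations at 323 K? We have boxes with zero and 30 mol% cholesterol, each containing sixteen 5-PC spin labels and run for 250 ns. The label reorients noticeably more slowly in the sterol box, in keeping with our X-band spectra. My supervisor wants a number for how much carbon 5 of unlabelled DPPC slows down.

The answer may be hardly at all. Expect a large gain in host order with a time ratio near one, although the label's ratio may be near two. Do not calculate time from order either: narrowing a cone at constant diffusion predicts a speed-up, which slower diffusion can cancel.

For every frame, take the normalised cross product of the two C–H bonds at sn-2 carbon 5, rather than either bond alone. Do likewise with the label's two N–C bonds. For each axis u, compute the second Legendre autocorrelation C(t) = ⟨P2(u(0)·u(t))⟩ across molecules and starting times.

Once the curves level off, fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². The order is S, and the effective time is wτ1 + (1 − w)τ2. Give your supervisor the host's time with cholesterol divided by its time without, alongside both S values.

Confirm that calculated spectra converge as probes are added and match your measurements. Not every laboratory finds this pattern, so verify the host result with NMR relaxation.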